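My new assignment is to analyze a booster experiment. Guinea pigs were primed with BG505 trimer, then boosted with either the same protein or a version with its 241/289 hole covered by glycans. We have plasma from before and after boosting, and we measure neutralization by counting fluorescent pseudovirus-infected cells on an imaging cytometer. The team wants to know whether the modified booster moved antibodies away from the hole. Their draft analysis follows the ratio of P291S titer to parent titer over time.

What would that ratio do if the response moved next door, to C3/V4? It could stay low, because P291S blocks those antibodies as well. I might then declare the booster a failure when it had worked. Counting cells by imaging does nothing to remove this ambiguity. The warning comes from very little material, so I need to find out whether it applies here.

For each bleed, I'll plate the parent with S241N, P291S and T465N as separate viruses. Beside them go individual glycan knockouts at 339, 363 and 392 and variants at 357–360 and 396. For small bleeds, I can trim that second set to 339 and 357–360. Established hole antibodies should still neutralize most of that set, and a broadly neutralizing control will expose any general change in sensitivity.

From the counts I'll fit ID50 values and compute 100 × mutant ID50 / parent ID50. Values under 50% get flagged, unless nearly twofold replicate scatter forces me lower.

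The real endpoint must be each bleed's full profile. I'll score probable hole activity where S241N hurts and C3/V4 changes mostly don't, allowing that fusion-peptide antibodies could be responsible. Drops at 357–360 or 396 earn just a "C3-region" label, since C3/465 antibodies share them. If glycans 339/392 are also required and S241N is harmless, I'll call C3/V4 despite any P291S escape. If T465N also hurts while the other knock-ins are tolerated, I'll suggest C3/465, noting that T465N is untested on guinea pig C3/V4 antibodies and is never diagnostic alone. Combined S241N and C3/V4 losses may mean mixed responses, which I'll track separately. An isolated P291S drop stays unresolved.

To back up key calls, I'll disrupt each implicated glycan through its asparagine and, separately, its serine or threonine, and see whether the candidate residues sensitize a related resistant strain. Any monoclonals will get negative-stain comparison with reference Fabs. Competition in both directions can only corroborate, because antibodies can compete without clashing.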